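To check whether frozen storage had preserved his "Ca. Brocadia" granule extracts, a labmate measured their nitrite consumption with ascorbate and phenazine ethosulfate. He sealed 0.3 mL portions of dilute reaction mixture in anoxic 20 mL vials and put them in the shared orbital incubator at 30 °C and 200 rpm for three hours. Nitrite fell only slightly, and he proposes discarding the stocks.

He should keep the stocks until he has assayed them standing still. Roomy vials help, probably by letting inhibitory NO escape, but shaking has lowered activity in "Ca. Kuenenia" extracts despite its promise of better gas transfer. That evidence is narrow and may not extend to "Ca. Brocadia". He should therefore divide one dilute mixture between stationary and shaken replicates, give each set enzyme-free blanks, and compare linear nitrite loss over two to four hours. Unless shaking comes out ahead, he should judge the stocks by their stationary rates.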